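**Handout: Shared resources**

Seeing the thiourea disappear from a guanidine synthesis, a hasty reader would conclude that coupling has succeeded. But when the intended partner is a secondary amine, the base tetramethylpiperidine competes for the intermediate and diverts some into adducts. Switching to a base that cannot form them improves the yield.

Antibody tests can mislead too. Pool several peptides at a fixed total in one well, and weak responses may vanish although antigen is in excess. Each peptide probably becomes too thinly spread for two-armed binding. In both examples, a reassuring sign conceals the cost of sharing.

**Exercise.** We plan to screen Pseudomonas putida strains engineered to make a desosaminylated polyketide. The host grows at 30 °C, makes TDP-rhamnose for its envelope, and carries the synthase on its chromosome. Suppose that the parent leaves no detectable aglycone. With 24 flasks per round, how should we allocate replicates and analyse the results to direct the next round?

**Solution.** Rhamnose and desosamine both come from TDP-4-keto-6-deoxy-D-glucose. This precursor corresponds to the chemist's intermediate or the well's surface, and the rhamnose pathway to the intruding base or neighbouring peptides.

The reassuring sign is complete conversion. In E. coli, desosamine genes can depress polyketide output severely without any aglycone building up, and deleting rival sugar pathways can still raise titre over tenfold. The collapse is unexplained, so we can only suspect it in Pseudomonas. If it occurs, percentage conversion will award full marks to a poor producer.

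Run eight strains in biological triplicate: six candidates, the parent, and a matched strain without the sugar genes. Calibrate glycoside and aglycone separately, and rank candidates on absolute glycoside titre. Then divide the parent's combined molar output by that of the aglycone-only strain. A value near one favours synthase work. A value far below one puts sugar supply first, however complete the conversion. In that case, test an rmlC deletion, preserving rmlA and rmlB, and check both growth and titre against the parent.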